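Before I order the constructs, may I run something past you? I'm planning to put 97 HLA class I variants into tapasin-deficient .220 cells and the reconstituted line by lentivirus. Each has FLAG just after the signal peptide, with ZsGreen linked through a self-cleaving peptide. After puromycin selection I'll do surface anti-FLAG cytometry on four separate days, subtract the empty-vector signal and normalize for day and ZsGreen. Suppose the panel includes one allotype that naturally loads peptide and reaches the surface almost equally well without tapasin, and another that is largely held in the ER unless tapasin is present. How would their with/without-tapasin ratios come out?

Surface staining reflects the rate of delivery multiplied by the time each molecule stays at the membrane. Anti-FLAG detects heavy chain regardless of conformation, so misfolded molecules could in principle inflate the tapasin-free signal. However, an eight-residue tag at the mature N terminus lies outside the peptide-binding groove and is generally tolerated. ER quality control retains most unassembled chains, and empty molecules that escape last roughly minutes to an hour or so, against many hours for well-loaded complexes. To flatten a tenfold dependence to twofold, misfolded material would have to contribute about 40% of the reconstituted signal in the deficient cells. That is implausible for an allotype largely held in the ER. W6/32 staining of a few variants would check this, allowing for residual endogenous class I.

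Lentiviral expression could also exceed the supply of tapasin, peptide or beta-2-microglobulin, making ZsGreen normalization nonlinear. However, .220 cells lack endogenous HLA-A and HLA-B surface expression, so a few integrated copies largely fill spare capacity. Saturation might compress ratios in the brightest cells, but should not erase the contrast. Comparing matched ZsGreen gates would reveal it.

At the other extreme, the dependent allotype may sit close to background without tapasin. As an illustration, a net signal of 100 with tapasin and 5 ± 2 without it gives ratios from about 14 to 33. The exact value becomes uncertain while the classification remains clear.

The tapasin-independent allotype should therefore give a ratio near 1, perhaps up to 2, and the ER-retained allotype a much higher one, roughly 10 or more, because its denominator is small. The constructs are suitable to order as planned, with any ratio whose denominator is indistinguishable from empty vector reported as a lower bound.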